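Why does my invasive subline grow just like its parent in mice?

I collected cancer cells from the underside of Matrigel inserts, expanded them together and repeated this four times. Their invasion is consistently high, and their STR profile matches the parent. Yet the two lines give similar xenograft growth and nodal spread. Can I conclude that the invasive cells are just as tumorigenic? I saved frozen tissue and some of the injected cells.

Best answer: Not yet, because the same kind of cell may have grown in both groups. Inserts let some parental-like cells through, and these can dominate a xenograft even when the culture remains highly invasive. Your STR match establishes the line's origin but cannot establish its purity.

Run the parent and your saved cells through DNA-content flow cytometry. If selection enriched a separate peak, sort the peaks and look for copy-number differences between them. You want two heritable markers, since chromosome loss could make selected cells resemble the parent in DNA content.

Then work out what percentage of the injected cells belonged to the enriched population. Do the same for every primary and involved node, counting only human tumor nuclei. If that population was plentiful going in and is scarce coming out, your curves mostly describe other cells.

That would not mean invasion generally reduces tumorigenicity, as the evidence for such a rule is thin. Test your own cells by cloning them, confirming that they still invade and injecting them on their own.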